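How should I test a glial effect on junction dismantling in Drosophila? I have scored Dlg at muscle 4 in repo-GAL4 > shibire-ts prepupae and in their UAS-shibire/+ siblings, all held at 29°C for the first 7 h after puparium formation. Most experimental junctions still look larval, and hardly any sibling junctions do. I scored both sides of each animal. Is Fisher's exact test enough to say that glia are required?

Arrest scores include whatever the driver stock causes by itself, and for repo-GAL4 that can be about half to two-thirds of junctions under these conditions. UAS-only siblings miss this entirely. Even arrest at roughly three-quarters of junctions might be background, so no test on your two groups can establish a requirement.

Cross repo-GAL4 to the background strain and rerun your existing genotypes at the same time, ahead of any other tissues. Use the same 18°C rearing and the same shift for all three. Then compute:

Excess arrest = experimental proportion − max(driver-only proportion, UAS-only proportion).

Bootstrap whole animals for the confidence interval, because Fisher's test would treat the two sides as independent.

The size of this driver effect has not been widely checked, and your stock may differ. If your driver-only value is near zero, the original contrast holds. If it is large, backcross or find another glial driver with a low measured baseline. Look for agreement between drivers, and confirm from developmental landmarks that the pupae are not simply running late.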